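A microscopist naturally assumes that an unstained nerve terminal has lost its protein. Yet where alpha-synuclein is aggregating, an antibody against the edge of the aggregate core can miss terminals that another antibody still detects, possibly because packing covers its site.

Similarly, one substitution can abolish antibody staining of a bacterial surface protein that is still exported and working. An altered fold probably conceals the sites. In both cases, a molecule can be present without being within a binder's reach.

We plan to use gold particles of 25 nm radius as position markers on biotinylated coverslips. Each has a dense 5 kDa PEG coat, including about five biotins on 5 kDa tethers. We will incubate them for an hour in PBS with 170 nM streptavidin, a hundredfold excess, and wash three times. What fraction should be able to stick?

The plan relies on a few small sites lying level with crowded neighbours. A binder meets such sites only when they are exposed, so counting them overstates what it will find. Biotin corresponds to the antibody's site, and the surrounding PEG, which probably buries it, to the aggregate or altered fold. Poor sticking could easily be blamed on the coverslips.

Expect most particles to be empty despite the excess. With equal chain lengths, association slows from about 10⁷ to roughly 10²–10³ M⁻¹s⁻¹. There is no second site to probe here, so change the coat.

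1. Keep the 5 kDa tether and use a 3 kDa background. If lengths must match, start with micromolar streptavidin.
2. Add particles slowly to stirred protein, across a tenfold concentration series.
3. Wash, match particle concentrations, and measure initial capture rates on a biotin surface, subtracting a blocked control.
4. Choose conditions that approach a saturated reference with protruding biotins, keeping rates well below the transport limit.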